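Seeing two Acinetobacter cultures make unequal amounts of biofilm from equal starting densities, a hasty reader might infer a genetic difference. But leaving the starter unshaken is enough to increase biofilm, probably because chemical signals accumulate and prepare cells to attach.

Appearances also mislead with Haemophilus influenzae. After a starter low in the nutrient heme, sensitive strains multiply normally at first in depleted broth, yet give erratic RNA, probably from dwindling reserves. Both bacteria remember their previous flask.

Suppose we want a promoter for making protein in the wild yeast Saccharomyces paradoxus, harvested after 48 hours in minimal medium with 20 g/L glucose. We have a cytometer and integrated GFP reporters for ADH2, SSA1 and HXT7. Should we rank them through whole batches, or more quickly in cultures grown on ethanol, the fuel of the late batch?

The shortcut reproduces the final fuel but omits the journey and the spent medium, and physiological states can outlast their causes. The glucose phase may act here as the starter culture does for the bacteria, so skipping it could crown the wrong promoter.

Follow whole batches. In baker's yeast, strength on ethanol does not predict strength after glucose exhaustion: sparse evidence puts ADH2 about thirtyfold lower, for uncertain reasons. SSA1 and HXT7 rise across the changeover, peaking near 48 and 24 hours, so SSA1 is the favourite, though unproven in this relative. Measure glucose, ethanol and fluorescence early, every four hours around the changeover, and through to harvest, then choose on expression at 48 hours.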